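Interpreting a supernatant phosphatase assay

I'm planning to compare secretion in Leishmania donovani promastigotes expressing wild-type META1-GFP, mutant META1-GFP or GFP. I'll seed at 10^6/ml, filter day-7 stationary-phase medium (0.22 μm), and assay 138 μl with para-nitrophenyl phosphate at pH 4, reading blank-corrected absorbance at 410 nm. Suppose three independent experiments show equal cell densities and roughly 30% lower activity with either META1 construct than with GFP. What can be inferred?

A supernatant assay relies on the organism releasing a stable enzyme that passes through the filter and dominates the activity in the medium. Leishmania donovani suits it well, because its promastigotes constitutively secrete abundant soluble acid phosphatase. Filtration would deserve more concern in L. mexicana, whose enzyme forms long filaments, but substantial selective loss is unlikely here. The reading also relies on the usual alkaline stop, since para-nitrophenol has little absorbance at 410 nm at pH 4.

Leakage from dying cells is worth considering in a day-7 culture. To create the result, however, lysis would have to supply at least 30% of the GFP control's activity and be largely absent from both META1 lines. Much of the cell-associated phosphatase is membrane-bound and is removed with cells and large debris, while the secreted enzyme has been accumulating for a week. Equal densities also give no hint of markedly different death. Modest lysis shared by all three lines would add background and slightly shrink the percentage difference, so leakage is an unlikely cause.

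The assay also measures accumulated activity, which depends on enzyme production and stability as well as export. The shared medium and matched densities make large differences in stability or cell number unlikely, but the measurement does not identify the step at which META1 acts.

The supported inference is that expressing either META1-GFP construct lowers secreted acid phosphatase activity by about 30% relative to GFP alone, consistent with META1 influencing secretion of this enzyme. The mutant retains the effect, so the altered residues are not required for it under these expression conditions. Extending the claim to secretion generally, or to export specifically, would require other cargoes or cell-associated enzyme measurements.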